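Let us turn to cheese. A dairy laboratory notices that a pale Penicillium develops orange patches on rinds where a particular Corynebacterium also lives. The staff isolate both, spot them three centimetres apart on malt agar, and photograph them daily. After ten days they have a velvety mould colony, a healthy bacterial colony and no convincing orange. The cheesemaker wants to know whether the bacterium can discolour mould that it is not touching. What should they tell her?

They cannot tell her yet. Think of how many cells lie in that velvet, all sharing whatever trickles across the gap. Each may get too little to respond. Would minimal medium solve it? Probably not, because that also supports thick growth.

So we take the food out of the plate. We pour buffered salts agar without added carbon or nitrogen, punch two 15 mm holes, and fill each with a medium that suits one partner. Each organism is inoculated on its own island, and the mould spreads outwards as a thin veil. We try several spacings and watch for orange on the side facing the bacterium, before contact, while the far side stays pale.

You may worry that hunger itself will colour the mould. Test that by growing it alone on the same layout, and resist enriching the agar. To rule out hidden contact, enclose the bacterium in dialysis tubing, expecting fainter colour.

The evidence for this design is narrow, and nutrients may also affect pigment directly, so keep malt plates alongside for comparison.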